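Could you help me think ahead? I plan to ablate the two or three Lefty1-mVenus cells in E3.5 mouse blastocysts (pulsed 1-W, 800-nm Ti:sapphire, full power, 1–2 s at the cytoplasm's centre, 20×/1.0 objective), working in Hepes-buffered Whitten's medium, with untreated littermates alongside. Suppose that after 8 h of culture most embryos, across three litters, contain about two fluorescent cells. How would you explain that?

Venus fluorescence reports accumulated, matured protein, so it carries no record of a cell's identity. Two bright cells could be new expressers or bleached survivors, since eight hours allows resynthesis.

Bleaching alone would require most targets to survive the exposure. Even if only roughly a quarter of the watt reaches the sample, ultrashort pulses focused at NA 1.0 for 1–2 s far exceed imaging doses and should cause ionisation, cavitation and cell rupture. Widespread survival is therefore unlikely. Visible collapse or uptake of a membrane-impermeant dye would confirm death.

A second source is cells that were about to turn on anyway, or already held immature Venus. Without any compensatory response, ablated embryos should gain only as many positive cells as untreated littermates gain over the same period. Littermates rising from two or three to four or five would suggest ordinary recruitment, although division of their original cells also contributes. A smaller rise would favour compensation.

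The likeliest explanation is that the original cells died and other inner cell mass cells switched on Lefty1, so expression is not restricted to a fixed set of cells. Removing the source of Lefty1 plausibly frees Nodal to induce new expressers, which then restore the inhibition and keep their number small. The counts fit that feedback mechanism without proving it.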